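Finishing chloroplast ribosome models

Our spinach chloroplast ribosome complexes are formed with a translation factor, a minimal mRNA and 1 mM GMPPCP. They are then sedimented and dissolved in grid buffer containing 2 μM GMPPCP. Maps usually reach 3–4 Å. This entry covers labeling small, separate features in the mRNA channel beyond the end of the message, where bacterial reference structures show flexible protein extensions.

A label copied from a bacterial structure could turn leftover reagent into a functional protein contact.

1. Consider GMPPCP at its 1 mM assembly concentration, because an empty RNA site may keep it despite sedimentation and dilution.
2. Compare the feature with a nucleotide elsewhere in the map, since a domain would be many times larger.
3. If the sizes agree, model GMPPCP first. Stacking and basic contacts support calling it a likely preparation artifact.
4. Prepare a sample without it, because this behavior is not well established. Leave doubtful features unbuilt.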